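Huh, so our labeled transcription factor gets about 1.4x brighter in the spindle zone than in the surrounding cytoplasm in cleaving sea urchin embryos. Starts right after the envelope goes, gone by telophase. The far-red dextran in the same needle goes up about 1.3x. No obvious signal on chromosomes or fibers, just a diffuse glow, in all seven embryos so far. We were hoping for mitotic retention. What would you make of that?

That looks like accessible volume rather than retention. The spindle zone excludes yolk and other organelles, so soluble molecules can look brighter there once the envelope goes. Your dextran does nearly the same thing, leaving only about 1.08x enrichment, which probe size or background subtraction could explain.

I'd divide the background-subtracted factor image by the dextran image in your seven embryos, setting cytoplasm to 1. A flat ratio across the metaphase plate means no detectable chromosome enrichment. Dextran itself accumulates in the spindle region in C. elegans embryos. That may not apply to urchins, but check the baseline once with labeled polyethylene glycol (PEG) or free GFP, which should also reach about 1.3x if volume is the explanation.

A small bound fraction could still hide under the glow. To pursue that, add a DNA marker and compare with a DNA-binding mutant, looking for slower photobleaching recovery of the wild type on chromosomes. First check that your labeled factor still binds DNA in a gel shift, and stay with live imaging, since formaldehyde can artificially deplete factors from mitotic chromosomes.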